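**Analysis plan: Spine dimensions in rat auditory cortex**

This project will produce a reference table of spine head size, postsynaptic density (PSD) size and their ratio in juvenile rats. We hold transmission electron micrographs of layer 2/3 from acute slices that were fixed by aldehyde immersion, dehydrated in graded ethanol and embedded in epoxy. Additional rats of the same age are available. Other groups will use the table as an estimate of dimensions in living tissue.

**Rationale.** Heads and PSDs will be calibrated separately. Our type of processing can remove almost half of head volume without altering the PSD. Raw values would then overstate PSD area per unit head volume, while uniform enlargement would overstate PSD area itself by around 50%. Reports of this effect are inconsistent, and the starting factors come from young mice, so we will verify them in rats.

**Procedure.**

1. Tissue from each additional rat will be divided between our existing protocol and high-pressure freezing with freeze-substitution. Freezing will follow dissection within minutes, and layer, resin and section orientation will be matched.
2. We will sample approximately 300 random head profiles per condition, requiring a PSD, an apposed bouton containing vesicles and no mitochondria.
3. For each profile, we will record head cross-sectional area and PSD length along its curve.
4. We will multiply the fixed head areas by a range of candidate values, k, and select the one minimizing χ² against the frozen distribution. Assuming isotropic shrinkage, the linear factor is S = √k.
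5. Head lengths and diameters will be multiplied by S, head areas by S² and head volumes by S³. Until calibration is complete, we will use 1.22, 1.49 and 1.81, labelled as provisional.
6. PSD lengths will undergo their own comparison, and their factor will remain 1 unless it shows a difference. Necks will be excluded from head scaling, because fixation may leave them wider.

**Validation and reporting.** We will accept a single head factor only if the rescaled and frozen distributions overlap throughout their range. Estimates will be compared between rats, and the table will show dimensions and ratios before and after correction. We will describe corrected values as near-native, since slicing can cause swelling, and state that the factors apply to our complete processing sequence.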